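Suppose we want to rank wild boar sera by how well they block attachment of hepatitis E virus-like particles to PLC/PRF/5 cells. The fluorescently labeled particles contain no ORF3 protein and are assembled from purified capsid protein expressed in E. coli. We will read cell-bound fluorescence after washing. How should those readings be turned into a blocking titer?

Begin with what produces the signal. Each well has a background B, plus fluorescence proportional to the number of attached particles. Let V be the reading with negative serum. If a test serum prevents a fraction f of attachment, its reading is S = B + (1 − f)(V − B). Rearranging gives f = (V − S)/(V − B).

For f to reflect antibody activity, the antibodies must be able to reach the capsid. That condition fails for virus released into PLC/PRF/5 supernatant, which carries a shielding quasi-envelope even when ORF3 is knocked out and therefore needs deoxycholate stripping. These particles, however, are assembled from purified bacterial product and never bud through a membrane. The PLC/PRF/5 cells serve only as the attachment surface, so the equation applies directly.

Use the particles as they are. Incubate a fixed amount with serial serum dilutions, add the mixtures to cells, wash and read. Calculate f at each dilution, fit it against log dilution, and rank the sera by the reciprocal dilution at which f equals 0.5.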